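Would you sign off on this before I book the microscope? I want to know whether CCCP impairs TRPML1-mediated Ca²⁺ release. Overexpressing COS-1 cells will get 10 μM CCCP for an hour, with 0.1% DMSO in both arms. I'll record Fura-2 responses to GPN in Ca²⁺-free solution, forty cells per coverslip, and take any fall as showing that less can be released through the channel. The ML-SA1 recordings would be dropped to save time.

People will ask about the solvent, but you have matched it between arms.

My hesitation is that you would measure a supply and infer the flow through one particular gate, after a treatment that acts on that gate. This works only while the gate's behaviour stays constant. When it spends more time open, the supply may be low precisely because passage has become easier.

GPN gives you a rough idea of the supply and bypasses TRPML1 altogether. Meanwhile, ROS from the stressed mitochondria keep the channel activated. You would see your fall and conclude that release was impaired, just when the agonist response was getting stronger.

So I can't sign off yet. With this dose and duration, the GPN response goes down and the ML-SA1 peak goes up, even in overexpressing cells. The gain in open probability probably exceeds the loss of driving force, although the leak is inferred and hasn't been measured in the lumen.

Put the ML-SA1 recordings back, on their own sister coverslips, with 1 mM EGTA for both probes. Titrate the agonist first, because saturation could hide the increase. Then compare baseline-subtracted CCCP-to-DMSO ratios. A fall in ML-SA1 alone would suggest inhibited or fewer channels. A fall in GPN with a rise in ML-SA1, which is what I expect, suggests channels that are continuously active.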